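Dear Student,

When does repeating an experiment teach you nothing? Consider bacterial genomes assembled from short unpaired reads. Many transfer RNA genes sit in repeats longer than a read, and fall out of the assembly. Sequence five times deeper and they are still missing.

Or consider reptile blood tested with PCR primers meant for the parasite Hepatozoon. If its relative Schellackia is also present, that can amplify preferentially and give a clean trace, concealing the intended target. Both procedures disfavour particular sequences, and do so every time.

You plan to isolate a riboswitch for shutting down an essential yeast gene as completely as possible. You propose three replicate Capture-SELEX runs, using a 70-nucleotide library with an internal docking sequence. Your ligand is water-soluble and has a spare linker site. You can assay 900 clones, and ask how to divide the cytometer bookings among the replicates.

All three replicates share one entry requirement, so whatever fails it will be scarce in all three. Here the requirement is pairing with the capture oligonucleotide. Aptamers that fold their docking sequence inward wash away, disappearing like the repeated genes, while readily captured ones dominate like Schellackia. Agreement could persuade you that a moderate switch is the best available.

Those discarded aptamers can include the strongest regulator, though nobody knows how often. Replace two replicates with about ten rounds of column SELEX on immobilised ligand, alongside seven capture rounds. Book roughly 100 clones each for capture rounds five and seven, and give the rest to column rounds six, eight and ten, favouring the later ones. Keep those bookings even if the pools look inactive, because you are hunting single outliers.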